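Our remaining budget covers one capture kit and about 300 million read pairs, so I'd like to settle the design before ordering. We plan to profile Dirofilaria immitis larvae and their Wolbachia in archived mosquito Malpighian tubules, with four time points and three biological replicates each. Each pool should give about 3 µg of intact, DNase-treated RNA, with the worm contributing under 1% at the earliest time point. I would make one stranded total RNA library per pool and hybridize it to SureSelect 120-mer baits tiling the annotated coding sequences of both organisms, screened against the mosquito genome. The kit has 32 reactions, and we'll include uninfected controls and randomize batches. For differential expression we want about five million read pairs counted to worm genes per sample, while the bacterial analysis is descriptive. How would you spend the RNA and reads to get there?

The earliest time point sets the design. If the worm supplies under 1% of the RNA, and only a few percent of that is messenger RNA, your targets make up perhaps 0.03% of a total RNA library at best. With about 20 million pairs per sample, you need a quarter counted to worm genes. That means roughly a thousandfold enrichment, and ten times more if the worm is nearer 0.1%.

Capture might manage that, but results from total RNA differ between labs, and I wouldn't stake the only kit on it. A hybridization takes a fixed mass of library, and yours would be mostly mosquito ribosomal sequence. Putting in all 3 µg of RNA would not change that proportion, and once the captured worm molecules have been read, further PCR or sequencing mainly returns duplicates. Screening the baits limits cross-hybridization, but does not prevent nonspecific carryover of something so abundant.

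Poly(A) selection before capture removes most of that bulk, and should cut the enrichment needed by a few tens of times. The usual objection for archived material is degradation, but your RNA is intact and plentiful. The real cost is losing most Wolbachia transcripts, which lack stable poly(A) tails. Ribosomal depletion would keep them, but needs additional probes that work on the mosquito. Since twelve samples leave twenty reactions spare, you can simply give the bacterium its own libraries.

I would split each pool, using 2 µg for a stranded poly(A) library and 1 µg for a stranded total RNA library, and capture them separately with your combined baits. Treat every time point the same way, so that preparation is not confounded with development. That takes 24 reactions, and two uninfected pools processed both ways bring it to 28, leaving four for repeats. Allow about 240 million pairs for the worm libraries, 50 million for the bacterial ones and 10 million for controls.

Spend a small part of that on a shallow first run, then rebalance the pool using the fraction counted to worm genes, since later samples should need fewer reads. I'm fairly confident this reaches five million unless the earliest worm share is far below 1%. Early Wolbachia coverage may remain thin, which a descriptive analysis can tolerate.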